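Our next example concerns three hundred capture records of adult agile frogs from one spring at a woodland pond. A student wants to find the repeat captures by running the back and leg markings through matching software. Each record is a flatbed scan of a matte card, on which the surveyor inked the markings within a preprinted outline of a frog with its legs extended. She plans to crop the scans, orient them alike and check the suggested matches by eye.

Recall when frog images mislead a matcher. Living skin shines, its bumps cast shadows even when dried and shaded, and folded legs hide markings. That is why we photograph live frogs briefly underwater while a helper gently draws their ankles back.

But these are ink drawings on flat, matte cards. They have no gloss or relief, and the printed outline fixes the pose. There is nothing here for water or restraint to correct. She should proceed as planned, cropping and aligning the scans, running the search and confirming the candidates by eye.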